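Dear student,

When does a weak result just mean that we hurried?

Cells that tolerate DNA damage badly can copy their DNA almost normally just after exposure to illudin S. Their slowdown emerges hours later, probably because the drug needs converting into its reactive form before it does harm.

In vaccinated mice, killer T cells against a tumor self-antigen may be undetectable at the antiviral peak, yet evident a month after dosing, possibly because they start from few precursors. Though the biology differs, both responses are underrated on schedules made for quicker ones.

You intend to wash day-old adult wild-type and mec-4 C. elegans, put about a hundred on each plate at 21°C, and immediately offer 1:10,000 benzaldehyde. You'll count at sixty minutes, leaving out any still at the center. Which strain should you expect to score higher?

You also have a slow starter on a quick starter's schedule. Washing makes mec-4 worms huddle for about 15 minutes, while wild type is already navigating. They may therefore tie or lose, although the penalty is unmeasured. That could conceal something no analogy would predict: given a fair start, they can outperform wild type on this odor.

Because the gradient deteriorates, simply looking later won't suffice here, and neither will ignoring the center. Let both strains spread out for 15 minutes, check them, and only then spot odorant and solvent. Follow with azide five minutes later. Give all plates, say, two and a half hours, and count just the worms trapped at either spot.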